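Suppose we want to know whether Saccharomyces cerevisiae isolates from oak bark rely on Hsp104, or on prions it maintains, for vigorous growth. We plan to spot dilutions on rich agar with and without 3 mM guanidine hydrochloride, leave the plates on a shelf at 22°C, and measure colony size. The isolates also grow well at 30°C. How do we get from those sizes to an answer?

Start with what sets colony size. An untreated colony reflects the isolate's vigor at that temperature, so we take that out by forming a ratio:

R = size with drug / size without drug.

R still contains two things, the consequences of inhibiting Hsp104 and any other harm the drug does. It speaks to the first only when the second is small.

In laboratory S. cerevisiae on rich agar, that harm depends on temperature. At about 22°C, 3 mM guanidine inhibits wild-type colonies and can prevent them altogether, although normal growth does not require Hsp104. At 30°C it barely affects them. Tolerance in wild isolates is unsettled, so we cannot assume that a low R on the shelf means dependence.

It follows that we should measure R at 30°C, beside a laboratory wild type, for which we expect a value near one. Because an isolate could have its own drug sensitivity, assigning the cause requires genetics.

We therefore spot isolates and reference on 0 and 3 mM YPD, incubate them together at 30°C, and test isolates with low R using an HSP104 deletion or dominant-negative allele.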